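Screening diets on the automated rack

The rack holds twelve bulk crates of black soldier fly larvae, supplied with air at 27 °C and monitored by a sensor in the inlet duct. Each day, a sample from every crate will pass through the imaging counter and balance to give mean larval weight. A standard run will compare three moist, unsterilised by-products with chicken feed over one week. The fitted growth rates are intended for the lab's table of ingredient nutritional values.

1. Assign three crates to each diet, including the chicken feed control, at normal depth and density. Replicates show how much temperature varies by chance.

2. Record core, edge and air temperatures daily from day zero. This step matters most, because the duct sensor does not measure the feed. In week-long box rearing of roughly 10,000 larvae, spent grain and rapeseed cake heat early and chicken feed late. Cores can differ by more than 20 °C near day three and look alike on day seven. Check for this on the rack, where airflow may change the pattern.

3. Note where larvae gather when you sample them. They may not experience the core temperature.

4. Plot each crate's temperatures beside its weights. If diets differ in temperature no more than replicates do, compare growth rates normally.

5. Where curves diverge, report growth as the combined effect of the feed and the conditions it generates. Precise weighing cannot separate these. For a run with only a harvest reading, state that earlier temperatures are unknown.

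6. Keep both explanations open. Heat stunting on spent grain is not established, since its fibre could trap heat and also resist digestion. Larvae grow fairly well on hot rapeseed cake and poorly on cool shrimp waste.

7. If you need to separate the causes, start by running every diet cooled and uncooled at the same ration, moisture and larval density. Verify that the cooled curves match, and count survivors, since deaths can distort mean weights.

8. Compare each diet with its own uncooled crates. A gain beyond crate-to-crate scatter points to overheating. Continued poor growth shows that heat is not the whole explanation. Describe this test as unproven, because cooling may also change microbial breakdown and pH.

9. File the temperature plots with the growth rates, and keep comparisons with diverging curves out of the nutritional table.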